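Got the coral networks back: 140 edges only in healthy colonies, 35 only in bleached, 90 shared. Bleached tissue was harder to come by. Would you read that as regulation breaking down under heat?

Not yet. If you had fewer bleached samples, my first bet is lower statistical power. You have 230 healthy edges and 125 bleached ones, with 72% of the bleached edges shared, which is much what a smaller sample of the same network would give.

- Check sample size first. Subsample the healthy colonies to the bleached number about 100 times and rebuild with identical settings. If you often get around 125 edges, sampling can explain the gap.
- Compare data quality next. Bleached tissue can give poorer RNA, and symbiont loss changes the share of host reads. Normalize host genes separately, match host depth and use one gene list.
- Look at where the colonies came from. A wider mix of sites, genotypes or symbiont types among the healthy ones can create extra correlations, so adjust for those and count fragments of one colony as one replicate.

If the bleached network is still sparser than about 95% of the matched healthy ones, you have evidence of weaker coordination. Locate it by permuting colony labels with the original group sizes, testing whole modules if samples are few.

The 35 bleached-only edges deserve a look too, since stable ones could reflect an active stress response. If these are causal networks, rank those edges by their frequency in bleached bootstraps minus that in the matched healthy subsets. To rank healthy-only edges, bootstrap both groups at full size, since subsampling also suppresses real ones.

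Attributing any of this to heat itself would take temperature records or, better, a controlled exposure.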